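How untreated is an untreated sample? When bacteria manufacture the human enzyme UDP-glucose dehydrogenase, they also load it with a lookalike of its natural brake. Routine purification leaves this in place, so the "uninhibited" enzyme is already slow to start.

Microbiologists meet something similar when they withhold manganese to expose vulnerable mutants. A little iron in the broth can keep those mutants healthy, possibly by serving in the same enzymes. In each case, an unnoticed equivalent narrows the gap between control and treatment.

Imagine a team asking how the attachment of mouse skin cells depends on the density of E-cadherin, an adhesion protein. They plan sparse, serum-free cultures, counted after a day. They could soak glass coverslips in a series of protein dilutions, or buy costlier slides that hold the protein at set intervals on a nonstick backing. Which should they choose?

Skin cells make adhesive proteins themselves, and open glass could collect them. Like the iron, these would cover for the missing ingredient, so that E-cadherin's density would seem to matter little. Such masking can occur in chick nerve cultures, apparently through shed proteins. Findings vary among laboratories, and the team should count cells on bare glass to check their own case.

The patterned slides are the safer choice. Iron can be left out of a recipe, but cells can't, so their secretions must be stopped from settling. The backing should be polyethylene glycol, surrounding gold dots about 30 to 140 nanometres apart. Each dot holds E-cadherin by a tag at its membrane end, so spacing sets the dose. Slides with backing alone should still be empty when the day is over.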